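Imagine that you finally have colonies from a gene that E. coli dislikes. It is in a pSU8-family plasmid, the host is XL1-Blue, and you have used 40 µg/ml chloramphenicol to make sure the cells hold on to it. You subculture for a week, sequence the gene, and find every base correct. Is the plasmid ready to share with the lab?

You cannot tell yet, because you have only examined the passenger. Your antibiotic rewards resistance, and resistance is encoded in the backbone. This host carries the mobile element IS10. When it hops in just ahead of cat, its outward-facing promoters probably give a struggling cell extra protection, and that cell's descendants take over with your gene untouched.

So cut the insert out, using enzymes that do not cut IS10, and look at the other band. An affected backbone equals its designed size plus 1.3 kb. Confirm that by PCR and sequencing through the cat promoter region.

Now, the choice that matters most came on the first day. Use about 10 µg/ml from transformation onwards, in solid and liquid media, going higher only if untransformed cells grow. Even the familiar 25 can select the enlarged form. Keep passages few, and if a clone has changed, return to one that has not.

Many constructs never do this, and few have been compared across doses. Mild selection improves your odds, but you still run the gel.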